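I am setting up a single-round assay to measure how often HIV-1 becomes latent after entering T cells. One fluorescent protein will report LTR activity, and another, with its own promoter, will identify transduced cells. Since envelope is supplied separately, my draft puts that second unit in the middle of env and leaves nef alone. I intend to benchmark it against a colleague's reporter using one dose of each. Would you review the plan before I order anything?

The most valuable change is to relocate the constitutive unit. The middle of env falls within the tat/rev intron, and an insertion there can deplete both proteins without touching their coding exons. You could end up counting poorly functioning vectors as latent ones.

1. Place the unit after the second tat and rev exons, near the env/nef boundary, and let Nef go. Disable env with its own internal deletion. Retain the splice sites, Rev response element, polypurine tract, and 3′ LTR.
2. Transfect the reporter and its parent side by side. Quantify spliced tat/rev relative to gag, followed by each transcript individually. Experience differs among groups, so this check tells you whether placement matters in your backbone.
3. Replace the single dose with a titration, since more inoculum means less apparent latency. Divide double-positive cells by all marked cells, and compare reporters by Deming regression across shared levels of total infection.
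4. Confirm that silent cells respond to ordinary stimulation, and follow any activated primary cultures past day five.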